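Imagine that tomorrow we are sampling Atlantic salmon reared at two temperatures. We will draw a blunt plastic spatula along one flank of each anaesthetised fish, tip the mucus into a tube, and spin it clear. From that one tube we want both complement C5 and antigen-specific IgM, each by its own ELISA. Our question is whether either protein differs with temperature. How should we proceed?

A mucus specialist would notice the spatula. Our sample goes from skin to plastic to tube without ever soaking into anything.

Why does that matter? When salmon skin mucus passes through an absorbent, the material can lower one protein's reading and spare another's. Medical wipes bring down C5 with no detectable loss of specific IgM. Gauze brings down IgM with no clear loss of C5, and cotton brings down both. Anyone collecting that way has to compare split samples with and without the material for each target, and may end up needing two materials.

The absorbent probably holds on to protein, though it might instead shed something that disturbs an assay. Under either explanation, it has to touch the sample. We have no absorbent, so there is nothing of that kind to test, and one tube can supply both assays.

Here, then, is tomorrow's procedure. First, choose one area of the trunk and use it on every fish, because specific IgM reads higher at the tail. Second, let excess water drain and scrape gently, with the same number of strokes and a clean spatula each time. Take care not to draw blood, which would bring its own IgM and complement into the sample.

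Third, put the tubes on ice and centrifuge them all under the same cold conditions. Fourth, divide each supernatant into two aliquots, so that neither assay needs material that has been thawed twice.

Fifth, run each ELISA in duplicate, with blanks and a standard or reference dilution curve, and put fish from both temperatures on every plate. Sixth, read the values from the curve and correct for dilution, repeating any that fall above its range at a greater dilution.

Finally, compare the temperatures for each protein, allowing for the tanks the fish came from. We keep the spatula, take one sample per fish, and measure both proteins from it.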